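A microbiologist would naturally assume that replacing tyrosine with phenylalanine simply prevents phosphorylation. Yet in the tail of one bacterial kinase, the replacement acts like phosphorylation itself, probably because either change breaks a contact that the tyrosine makes with a neighbouring subunit. The inferred effect on polysaccharide production comes out backwards.

An enzymologist may likewise delete a flexible loop from a DNA polymerase and blame the lost activity on its absence. But the customary boundaries also remove a hinge residue that touches the DNA, and restoring that residue alone can restore activity. In the polymerase, and probably in the kinase too, the altered part has a second job, whose loss is mistaken for the effect under study.

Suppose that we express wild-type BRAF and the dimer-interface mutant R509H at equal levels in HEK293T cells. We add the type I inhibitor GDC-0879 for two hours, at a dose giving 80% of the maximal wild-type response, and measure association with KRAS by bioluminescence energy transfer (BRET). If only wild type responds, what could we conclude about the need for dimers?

Here too, a single alteration is trusted to do a single thing, although shared structure lets damage spread. Dimerization is the intended target, as phosphorylation and the loop were. The counterpart of the subunit contact and the hinge is drug binding. If that suffers, the mutant holds less inhibitor, and dimers look more necessary than they are.

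Inspecting a structure can expose the polymerase hinge, but would falsely reassure us here, since residue 509 lies outside the drug pocket. R509H nevertheless weakens type I binding about four- to sevenfold, probably through conformational coupling, while sparing type II binding.

The lost response would therefore leave the question open. Measure GDC-0879 binding to both purified kinase domains, extend the cellular doses to cover any shift, and measure dimerization over that range. Infer dependence only if the response stays absent where drug occupancy is comparable and mutant dimers are gone.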